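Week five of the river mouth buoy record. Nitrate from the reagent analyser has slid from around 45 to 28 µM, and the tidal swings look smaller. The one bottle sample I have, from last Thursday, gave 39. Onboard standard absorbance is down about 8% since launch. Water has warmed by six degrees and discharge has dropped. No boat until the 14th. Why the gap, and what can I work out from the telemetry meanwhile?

My best bet is a fouled inlet filter, on top of a real seasonal decline. Restricted intake leaves old sample in the lines, which flattens tidal swings, while biofilm consumes nitrate faster as the water warms. Lower discharge could explain a fall from 45 to 39, but not a disagreement with the bottle.

First, compare the bottle with the reading at the same time on Thursday, since tidal timing alone could produce 11 µM. Check depth too: with less discharge, salty, low-nitrate water may reach the inlet while a surface bottle catches river water.

The 8% fall in the standard is too small to explain the gap. Reagent ageing or weaker reduction largely cancels if results use the latest standard, and even uncorrected it would only take 28 to about 30. A decaying standard would make you read high.

In the telemetry, I'd look at these:

- Plot nitrate against salinity week by week, if you have it. A tight line suggests real mixing, while widening loops suggest a sluggish inlet. If salinity swings have shrunk too, some flattening is real.
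- Check the lag behind salinity or predicted tide. A growing delay is your best evidence of restricted flow.
- Look for rising pump current or pressure, and for readings just after a blank or standard being pulled towards that solution. These indicate clogging or poor flushing.
- Recalculate a few days from raw absorbances, checking that calibrations are being applied. A contaminated, rising blank can also pull results down.

If you can send commands, add flush cycles or run several samples back to back. Readings that climb with flushing implicate the inlet, so keep the extra flushing if power allows.

If the inlet has a copper guard or mesh, suspect that too. Leached copper can suppress the Griess colour, often more as salinity rises, without affecting the onboard standard. Check on your visit by measuring the same site water through it and through an all-plastic inlet.

Flag the record as suspect for now, and don't rescale it to one bottle. On the 14th, bring a new filter in a plastic holder, tubing, reagents and an independent standard. Take bottles at inlet depth alongside readings before and after changing the filter, and before touching the reagents, because that step is your best basis for any correction.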